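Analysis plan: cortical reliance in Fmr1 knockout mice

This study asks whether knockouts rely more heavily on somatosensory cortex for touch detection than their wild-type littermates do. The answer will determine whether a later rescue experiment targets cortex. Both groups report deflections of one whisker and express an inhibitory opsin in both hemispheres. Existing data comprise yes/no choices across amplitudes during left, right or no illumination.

We will add bilateral silencing, interleaved with the existing conditions at equal light per site. Contralateral silencing can promote "no" and ipsilateral silencing "yes", so a genotype difference in their contrast could merely reflect susceptibility to bias.

Because published findings are mixed, we will first verify within each genotype that shifts in logistic intercept and false alarms cancel bilaterally. If they do, our primary outcome will be the genotype difference in slope loss from laser-off to bilateral trials, powered for a much smaller effect than unilateral data suggest. Otherwise, we will defer choosing the rescue target.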